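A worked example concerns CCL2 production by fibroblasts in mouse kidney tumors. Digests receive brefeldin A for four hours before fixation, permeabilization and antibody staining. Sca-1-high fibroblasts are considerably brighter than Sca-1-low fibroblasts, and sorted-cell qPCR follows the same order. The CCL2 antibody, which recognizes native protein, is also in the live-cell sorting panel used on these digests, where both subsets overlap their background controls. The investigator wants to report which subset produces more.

The informative detail is that living, intact cells show no CCL2 staining above background. A permeabilized stain overstates production when cells carry secreted protein on their exterior, since the antibody counts that material together with the internal pool. Here the same antibody had access to the surfaces of both subsets and found essentially nothing. Surface binding therefore cannot account for the difference, and the conventional analysis applies.

Gate both subsets consistently across samples. Subtract the appropriate background from each subset's median intensity in the permeabilized stain, and compare the resulting values within each tumor, treating the mouse as the unit of replication. Present the paired values and the average difference with its confidence interval. No surface correction or additional blocking experiment is needed, because subtracting a negligible signal would only add noise.

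The transcript measurements already agree with the protein. Provided that the difference is consistent across mice, the investigator can report that Sca-1-high cells are the stronger CCL2 producers of the two fibroblast subsets under these conditions.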